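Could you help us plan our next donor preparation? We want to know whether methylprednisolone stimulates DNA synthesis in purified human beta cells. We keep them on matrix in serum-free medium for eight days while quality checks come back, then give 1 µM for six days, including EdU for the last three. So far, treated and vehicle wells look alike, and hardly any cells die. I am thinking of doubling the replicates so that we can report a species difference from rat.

Spend those extra wells on an earlier start. Purified adult rat beta cells respond when glucocorticoid is added by day 3, but can be unresponsive by day 6 despite remaining viable. Your schedule could therefore give a negative in rat too, and replication would only repeat it. That window rests on limited evidence and has not been established in human cells, so test it directly.

1. Divide each donor's cells between a day 1 start and your day 8 start, running quality checks in parallel.
2. Treat both groups for six days, renewing medium and drug after three.
3. Add 10 µM EdU for the final 72 hours, and compare each group with vehicle wells of equal age.
4. If possible, include rat cells dosed from day 1.

If only the early human group responds, timing explains your negative. Reach later endpoints by continuing treatment, which in rat sustains recruitment for about two weeks. If neither responds, check dose, glucose and EdU detection before proposing a species difference. For now, describe your result as inconclusive and state the start day.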